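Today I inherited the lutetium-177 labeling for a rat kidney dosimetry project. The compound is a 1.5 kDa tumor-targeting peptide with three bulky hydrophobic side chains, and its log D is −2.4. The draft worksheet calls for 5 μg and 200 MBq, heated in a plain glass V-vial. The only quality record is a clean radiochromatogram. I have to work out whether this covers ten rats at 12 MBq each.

I need 120 MBq in syringes, and nothing here tells me how much comes out of the vial. The chromatogram only vouches for dissolved material. I am tempted to trust the log D, but those side chains can still cling to glass. Any estimate I make from wall area could be low by twofold or more. I will pencil in less than a fifth recovered, which is under 40 MBq, or three rats at best. That is a weakly supported default, so I need measurements.

I will order silanized vials and label 5, 15 and 30 μg under the worksheet conditions, with plain glass as a control. After counting liquid and empty vials, I will take recovery as withdrawn activity, corrected for decay, over input.

Would 15 μg spoil the biology? It is 10 nmol, so I would have 20 GBq/μmol. Some carrier can improve tumor uptake, but too much blocks it, and I cannot borrow another tracer's optimum. I will check biodistribution, log the mass per rat, and rehearse the chosen batch before booking animals.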